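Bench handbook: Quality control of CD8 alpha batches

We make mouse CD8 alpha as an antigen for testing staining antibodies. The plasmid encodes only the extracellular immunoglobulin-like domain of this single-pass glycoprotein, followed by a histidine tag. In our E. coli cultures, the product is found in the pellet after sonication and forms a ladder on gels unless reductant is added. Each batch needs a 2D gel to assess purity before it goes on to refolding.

Use the ordinary inclusion body cleanup. Triton washing is a concern for disulfide-linked aggregates embedded in membranes, which it can enlarge and make resistant to urea-based buffers. Our construct ends before the membrane anchor, so that concern does not apply.

1. Wash the pellet twice in buffer with 1% Triton X-100, centrifuging each time. This carries away bacterial membrane material while the product stays particulate.
2. Rinse once in low-salt buffer and drain well, because carried-over salt disturbs focusing.
3. Add 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, starting with 0.5 mL per gram of cells. The denaturants unfold the chains, and DTT breaks the bonds responsible for the ladder.
4. Mix for an hour without heating, since hot urea modifies proteins and shifts their spots.
5. Centrifuge for 45 minutes at 16,000 × g and 20°C to remove particles. Focus the supernatant with 0.5% ampholytes.
6. Boil the residue in 4% SDS with DTT and blot it beside a matching share of supernatant, to verify that the extract represents the batch.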